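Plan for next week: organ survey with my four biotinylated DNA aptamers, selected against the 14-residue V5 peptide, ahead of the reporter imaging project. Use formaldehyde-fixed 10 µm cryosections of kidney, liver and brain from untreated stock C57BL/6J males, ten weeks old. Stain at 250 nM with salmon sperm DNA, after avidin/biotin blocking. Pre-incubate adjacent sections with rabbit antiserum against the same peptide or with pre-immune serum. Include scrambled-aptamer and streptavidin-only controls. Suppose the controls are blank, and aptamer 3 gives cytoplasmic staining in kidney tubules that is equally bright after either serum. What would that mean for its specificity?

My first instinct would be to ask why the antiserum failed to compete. A linear epitope can be just seven or eight residues, so even a polyclonal serum might leave part of a 14-residue peptide free. In tissue containing the target, unblocked staining could therefore still be specific, and I'd test whether the aptamer binds antibody-captured peptide and whether soluble target competes the signal away.

But is there any V5 in these sections? It is a viral tag, and untreated stock mice carry no tagged protein, so epitope coverage can't explain the signal. The blank streptavidin control excludes endogenous biotin and autofluorescence, and the blank scramble argues against general DNA stickiness. I would read this as aptamer 3 binding something off-target in fixed kidney, with its recognition of V5 untested here. I'll run the survey as planned and move it down the list if this pattern appears.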